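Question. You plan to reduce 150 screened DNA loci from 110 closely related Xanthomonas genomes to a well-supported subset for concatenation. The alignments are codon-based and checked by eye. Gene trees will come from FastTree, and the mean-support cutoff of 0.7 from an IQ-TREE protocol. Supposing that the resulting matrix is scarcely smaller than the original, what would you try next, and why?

Model answer. Misalignment can create spurious signal, but these alignments have been inspected. Attention belongs instead on a criterion used outside the method for which it was chosen. If the new method shifts all scores upwards, a line that once divided the candidates can fall beneath almost all of them.

FastTree's SH-like supports are shifted well above IQ-TREE's SH-aLRT supports, probably because its fixed model fits worse. A high pass rate therefore would not show that the loci are uniformly good, and more thorough searching would not close the gap.

The imported cutoff has most likely left the filter nearly inactive, so I would rescore with `iqtree2 -s ALIGNMENT -m MFP -fast -alrt 1000 -T 1`, beginning with a sample. I would average the internal supports, including zeros, divide by 100 and reapply 0.7. If many now fail, as roughly half should, I would select the whole subset on IQ-TREE's scores.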